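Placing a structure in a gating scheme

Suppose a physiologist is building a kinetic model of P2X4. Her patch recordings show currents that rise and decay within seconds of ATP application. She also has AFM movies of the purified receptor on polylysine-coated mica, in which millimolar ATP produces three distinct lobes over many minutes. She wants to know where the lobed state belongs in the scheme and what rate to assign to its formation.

It is tempting to place the state after desensitization, but its late arrival may be caused by the support. Polylysine may hinder subunit motion or sequester ATP, and the apparent rate can be hundreds of times too low. The timing must be measured again under weak adsorption before any fitting.

Incubate freshly cleaved bare mica in 1 M KCl with 10 mM Tris-HCl, pH 8.0, for 30 minutes. Exchange into calcium-free imaging buffer, adsorb the receptor for about 30 minutes, and rinse gently. Add 200 µM caged ATP, take baseline frames, and deliver a calibrated flash while scanning at two frames per second. Many receptors will drift. Detail is recovered by finding them in each frame and averaging about ten aligned particles at each delay. UV alone should do nothing, and washout should reverse the change.

Use this time course in the model, matching calcium and ATP conditions to the electrical recordings. The surface explanation remains provisional, so check the timing in a supported bilayer. Separated lobes do not by themselves identify a dilated pore.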